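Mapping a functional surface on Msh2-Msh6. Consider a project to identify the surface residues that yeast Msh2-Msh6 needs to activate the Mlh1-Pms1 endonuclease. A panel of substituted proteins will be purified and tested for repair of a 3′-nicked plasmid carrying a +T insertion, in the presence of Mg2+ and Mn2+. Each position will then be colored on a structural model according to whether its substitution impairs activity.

Such a map is only as reliable as its assignments of normal activity, and these can depend on salt. Msh2-Msh6-S1036P supports full repair at 100 mM KCl. At 140 mM it is highly defective in activating Mlh1-Pms1, and its repair declines although wild-type repair does not. A screen at 100 mM would leave this position off the map. Showing that repair weakens with nuclease-dead Mlh1-Pms1-E707K offers no protection, since the mutant passes that test.

How common this behavior is cannot be judged from the one mutant known to show it. Every apparently normal member of the panel should therefore be examined as follows.

1. Calculate total KCl as Σ(concentration × volume added) ÷ final volume, including all protein stocks and dilutions. Adjust mutant and wild-type reactions to the same total.
2. Assay their repair side by side at both 100 and 140 mM, with Mlh1-Pms1 omitted from a background reaction at each. This is the step that exposes the hidden repair defect.
3. Measure nicking directly by denaturing gel and Southern blot at the same two totals. Lower salt restores activation by S1036P, so a nicking assay at 100 mM alone is insufficient.
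4. If wild-type activity also declines at 140 mM, repeat the comparison at an intermediate concentration.

Two limits affect the interpretation. The interaction that salt disrupts in S1036P is unidentified, so salt sensitivity does not show that a residue touches Mlh1-Pms1. Passing also does not establish function in vivo: Msh2-Msh6-G1142D repairs at 100 mM and activates nicking at 140 mM, yet it cannot form sliding clamps and is repair-defective in cells.

Color a substitution as salt-sensitive when it drops at 140 mM and wild type does not. Color it as proficient only when it matches wild type in both assays at both concentrations, and give the total KCl in the legend.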